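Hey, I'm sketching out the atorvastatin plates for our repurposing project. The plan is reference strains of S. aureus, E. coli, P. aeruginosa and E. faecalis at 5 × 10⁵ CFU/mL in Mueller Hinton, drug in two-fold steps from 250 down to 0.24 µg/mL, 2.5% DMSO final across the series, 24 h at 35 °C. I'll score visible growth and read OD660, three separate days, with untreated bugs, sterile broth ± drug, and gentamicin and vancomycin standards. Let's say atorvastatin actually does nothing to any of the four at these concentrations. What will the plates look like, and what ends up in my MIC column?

If the drug is inactive, the only thing separating your test wells from the untreated ones is the 2.5% DMSO. To give you a false MIC, it would have to prevent visible growth for the full 24 hours, and for these organisms that generally takes roughly 10% or more. At 2.5% you might see a slightly lower final OD, perhaps most in P. aeruginosa, but an inoculum of 5 × 10⁵ CFU/mL will still grow out plainly. The DMSO is also constant across the series, so it can't create a dose response.

You should see turbidity or a clear-cut button of growth in every atorvastatin well, from 0.24 to 250 µg/mL, on all three days. After subtracting the matching drug-in-broth blanks, OD660 should be essentially flat across each row, at or a little below the untreated value. The species will reach different densities, with E. faecalis probably the lightest. Your sterile wells will show no growth. Gentamicin should give its usual endpoints, higher for E. faecalis, and vancomycin should inhibit the two Gram-positives while the two Gram-negatives grow through its usual test range.

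Since no atorvastatin concentration prevents growth, your MIC column reads ">250 µg/mL" for all four strains.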